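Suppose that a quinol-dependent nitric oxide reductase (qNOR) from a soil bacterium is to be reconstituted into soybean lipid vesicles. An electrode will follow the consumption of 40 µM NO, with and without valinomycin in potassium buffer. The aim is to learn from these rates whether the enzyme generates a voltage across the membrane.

The respiratory control ratio (RCR) is the uncoupled rate divided by the coupled rate. Initial slopes can mislead here. In one qNOR, NO above about 20 µM clearly inhibits the reconstituted enzyme only after uncoupling, so early slopes understate the RCR. Record separate coupled and uncoupled traces until NO is exhausted, locate your enzyme's fastest rate, and take both slopes at that concentration. About 5 µM suits the known example.

Choose the ionophore beforehand by assaying solubilised enzyme with and without each candidate at its working dose, including a solvent control. On limited evidence, valinomycin slows that same qNOR by a quarter to a third in detergent, whereas 10 µM CCCP does not. Both stimulate it similarly in liposomes, so masking there is not established, and correcting for the detergent loss could inflate the ratio. Use an ionophore that leaves the rate unchanged.

A reproducible RCR above 1 supports electrogenicity if it persists with a second donor and non-electrogenic cytochrome c-dependent NO reductase shows no stimulation with a shared donor at similar turnover. Accept a ratio near 1 as contrary evidence only in vesicles shown to hold a gradient.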